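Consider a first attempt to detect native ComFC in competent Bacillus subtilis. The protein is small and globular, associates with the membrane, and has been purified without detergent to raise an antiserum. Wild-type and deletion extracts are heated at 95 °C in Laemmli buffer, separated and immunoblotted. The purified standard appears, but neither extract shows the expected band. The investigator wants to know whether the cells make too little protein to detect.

Every extract on this blot was heated. Boiling in SDS can erase a membrane-associated protein's signal even when that protein is small, globular and soluble. The evidence is narrow, so test your own target before inferring low expression. Sonicate both strains on ice with protease inhibitors, add reducing Laemmli buffer, and divide each extract. Keep half at room temperature for 10–15 minutes and heat half at 95 °C for 5 minutes. Promptly run equal amounts on one gel, and adopt the treatment giving the strongest band that the deletion strain lacks.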